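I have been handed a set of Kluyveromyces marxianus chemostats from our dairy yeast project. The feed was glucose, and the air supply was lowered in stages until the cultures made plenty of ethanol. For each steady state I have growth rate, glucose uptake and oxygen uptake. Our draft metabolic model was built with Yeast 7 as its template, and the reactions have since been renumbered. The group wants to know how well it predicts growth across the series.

I should constrain both uptakes and check for an inherited mitochondrial aspartate transporter before fitting anything. In Yeast 7 that reaction, r_1117, has no known literature support and allows a loop that inflates growth at high glucose-to-oxygen ratios. The loop probably supplies energy without respiration, so good predictions for our best-aerated cultures would not clear the draft. I don't know that our model shares the fault, and I will have to test it.

First, I will fix glucose and oxygen exchange at each culture's measured rates, entering uptake as negative. The template calls these r_1714 and r_1992. With glucose alone, I would get a straight line that misses the switch to fermentation.

Second, I will search for the equivalent of r_1117 by its equation. If it is there without evidence from this species, I will set its bounds to (0, 0) for all cultures. The genuine aspartate-glutamate exchanger stays open.

Third, I will maximize growth with the reaction open and closed, and plot predicted minus measured growth against the glucose-to-oxygen uptake ratio. If it is responsible, closing it should shrink the errors at high ratios and hardly move the sound predictions.

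Fourth, if an excess survives, I will take the worst culture, hold growth at its optimum, and minimize the sum of absolute fluxes. That clears away idle cycles, so any loop left is probably supporting growth. Internal fluxes far above glucose uptake and unusually large exchanges will show me where to look.

Fifth, I will compare each reaction in such a loop with its protein's documented function, block unsupported ones singly, and rerun the whole series each time.

Only then will I consider ATP maintenance or rescaling, since neither repairs a wrong network. My report will include slope and residuals, because correlation can be excellent even when the scale is wrong.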